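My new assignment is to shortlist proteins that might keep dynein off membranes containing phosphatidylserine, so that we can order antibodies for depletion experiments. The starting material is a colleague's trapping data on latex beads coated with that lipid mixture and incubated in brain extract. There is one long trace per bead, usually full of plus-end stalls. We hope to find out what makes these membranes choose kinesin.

Do these beads actually lack dynein? The whole antibody order rests on that. Each trace shows which motors were engaged in a single orientation, and making it longer mostly repeats the observation. I can't assume that dynein would drift round and announce itself, because a diffusing motor may leave the contact area well before it binds.

So my first job is at the microscope. I'll score a bead, pull it away from the microtubule and glass, and cut the trap briefly so that it turns freely in view. Then I'll retrap it and score it on that microtubule again. Clear minus-end stalls from a previously plus-directed bead would mean that it carries both motors.

A plus-end bias makes absence slow to establish. If mixed beads pull plus-ward with probability p, I miss one motor with probability pⁿ + (1−p)ⁿ over n independent, active placements. For p around 0.8, I need fourteen placements to get under 5%.

If reversals are common, I should be asking why kinesin engages more often. The shortlist can wait until I know.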